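ClearSee is meant to make rice leaves transparent so that fluorescent cells deep inside can be counted. I read that briefly fixed leaves can lose their signal along the way, possibly through poor fixative penetration. Even proteins of similar colour differ in survival. My general note is that one signal's endurance through a preparation can't vouch for another's.

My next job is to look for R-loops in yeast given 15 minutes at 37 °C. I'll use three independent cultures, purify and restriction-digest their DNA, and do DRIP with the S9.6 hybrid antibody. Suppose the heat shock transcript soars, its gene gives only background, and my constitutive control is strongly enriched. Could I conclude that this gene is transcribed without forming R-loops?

I'd be inferring absence in the cell from absence after processing, which can destroy the frailest things selectively. Extraction and digestion stand where clearing stood. The control hybrid is the durable reporter, and an induced hybrid may be the one that fades. The chemistry differs, but I'd risk the same undercount. I could say only that no hybrid was detectable there in purified DNA.

DRIP can indeed overlook acutely induced hybrids while its control works. Instability is the probable reason, on limited evidence. Longer fixation rescues some leaf reporters, but here I'll change the probe as well, and use FLAG-tagged RNase H1 to mark hybrids inside cells. I'll crosslink with 1% formaldehyde for 10 minutes at culture temperature, before any spin, then immunoprecipitate the tag from sheared chromatin. Occupancy is indirect evidence, and I'll credit it only if it climbs on induction and beats both intergenic DNA and an induced empty-vector control.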